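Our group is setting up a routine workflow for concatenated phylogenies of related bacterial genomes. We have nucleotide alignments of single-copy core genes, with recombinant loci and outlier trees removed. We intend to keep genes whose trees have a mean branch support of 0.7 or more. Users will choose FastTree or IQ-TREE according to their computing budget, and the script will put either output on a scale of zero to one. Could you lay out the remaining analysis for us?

The most important change is to stop sharing one cutoff between the programs. Rescaling gives their supports the same range, but FastTree's SH-like values remain much higher than IQ-TREE's SH-aLRT values. Where IQ-TREE keeps about half the genes, FastTree can keep nearly all, with no warning.

1. Make IQ-TREE the default, assigning each locus one core: `iqtree2 -s ALIGNMENT -m MFP -fast -alrt 1000 -T 1`. Budget roughly five times as long for the workflow. Narrowing the model list with `-mset` saves time.
2. Calculate each score as the total of the internal branch supports divided by their count, leaving zeros in. Divide IQ-TREE results by 100, and begin with a cutoff between 0.7 and 0.75.
3. Give FastTree its own cutoff if you must offer it. Use a double-precision build with `FastTree -nt -gtr -gamma`. Score about 50 representative loci in both programs and pick the FastTree value that best reproduces IQ-TREE's decisions to keep or drop. Expect it to be higher. This calibration is sensible but untested, so verify it on separate loci, and stay with IQ-TREE if the rankings differ greatly.
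4. Have every run display its score distribution and pass rate. When FastTree passes almost everything, rescore a sample in IQ-TREE before describing the genes as informative.
5. Estimate the concatenated phylogeny with IQ-TREE, selecting models and running several independent searches.
6. Set that phylogeny beside one from all screened genes. A match tells you little when few were excluded. Write the program, model, cutoff and retained fraction into the report.

The evidence for the size of the gap is narrow and comes mainly from closely related bacteria, so compare the programs again for proteins or deeper divergences. Nor should you assume that support filtering improves species-tree accuracy. Users who skip that filter need no calibration.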